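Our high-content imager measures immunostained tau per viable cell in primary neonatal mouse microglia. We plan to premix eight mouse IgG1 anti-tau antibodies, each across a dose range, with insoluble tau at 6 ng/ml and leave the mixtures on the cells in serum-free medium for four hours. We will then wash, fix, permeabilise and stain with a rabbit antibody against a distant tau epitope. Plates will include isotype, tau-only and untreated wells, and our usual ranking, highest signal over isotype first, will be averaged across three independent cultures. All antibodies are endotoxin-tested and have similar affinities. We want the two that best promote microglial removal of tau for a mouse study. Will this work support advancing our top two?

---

Your test antibodies will coat tau while the isotype will not, so they could interfere with staining. A distant rabbit epitope makes direct masking unlikely, though. They could also differ in how they stimulate microglia for incidental reasons, but the shared IgG1 subclass, similar affinities and endotoxin testing largely remove that concern. Four hours without serum affects all wells alike, and measuring per viable cell allows for differences in cell number.

The harder question is what a bright cell means. Tau present at four hours is the amount bound or taken up, minus the amount degraded or released. Antibody-coated tau engages Fc receptors, whereas tau in the isotype wells enters by other routes, so you cannot assume equal rates of loss. Your eight antibodies may also form complexes of different sizes, some readily digested and others lingering on the surface or inside vesicles. Staining after permeabilisation counts both locations.

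That matters because cargo can reach lysosomes within an hour, leaving time for digestion to affect your signal. Suppose one antibody brings in 100 units of tau and the cells destroy 80, while another brings in 60 and they destroy 10. You would read 20 against 50 and favour the second, although the first removed more from the medium and destroyed eight times as much. Insoluble tau may be digested slowly enough that brightness mostly reflects uptake, but one time point cannot tell you that. More doses and cultures would reproduce the same ambiguity.

I would not advance two antibodies on this ranking alone. I am confident it cannot distinguish removal from accumulation, though I cannot say whether the order will change. Add a washout after loading and follow cellular tau for about a day, with and without a lysosomal inhibitor. Alongside that, measure total tau remaining in medium plus cells under denaturing conditions, against cell-free wells. Advance the two that cause the greatest cell-dependent loss of tau relative to isotype.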